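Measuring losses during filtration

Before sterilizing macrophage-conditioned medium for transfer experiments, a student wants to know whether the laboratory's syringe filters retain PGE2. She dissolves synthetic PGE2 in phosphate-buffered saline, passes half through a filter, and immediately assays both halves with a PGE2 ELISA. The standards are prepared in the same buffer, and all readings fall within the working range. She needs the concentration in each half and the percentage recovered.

The usual approach is to read concentrations directly from the ELISA curve, which can overstate PGE2 in activated macrophage supernatants, probably because related cyclooxygenase products also bind the antibody. Reports vary, so such supernatants should be checked against isotope-dilution LC-MS/MS. This student's samples, however, contain only fresh PGE2 and buffer, with no cells to supply related lipids. Direct reading is therefore appropriate. Interpolate both concentrations, correct for any dilution, and calculate percentage recovery as 100 times the filtered concentration divided by the unfiltered concentration.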